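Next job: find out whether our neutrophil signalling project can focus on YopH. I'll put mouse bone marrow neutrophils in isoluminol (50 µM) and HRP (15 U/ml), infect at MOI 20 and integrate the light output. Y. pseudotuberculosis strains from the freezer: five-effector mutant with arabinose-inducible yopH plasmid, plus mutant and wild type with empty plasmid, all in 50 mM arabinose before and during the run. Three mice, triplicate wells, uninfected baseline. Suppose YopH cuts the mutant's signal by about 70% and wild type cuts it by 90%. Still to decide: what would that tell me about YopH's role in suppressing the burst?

Isoluminol stays largely outside cells, so with HRP the light reports extracellular oxidants from the NADPH oxidase. YopH is a tyrosine phosphatase that, once injected, interrupts the receptor signalling that activates this oxidase. All three strains share the vector and arabinose, so the difference between the two mutant strains isolates YopH.

Could induction deliver so much YopH that it does something native amounts wouldn't? That would require the native dose to be too small to block this signalling. But wild type already makes YopH abundantly, the enzyme is extremely active, and normal delivery shuts down early phagocyte signalling within minutes. Plasmid-made YopH also still depends on the native secretion apparatus and SycH chaperone for efficient delivery. Expression level and the lack of competing effectors could shift the exact percentage, but at MOI 20 they are unlikely to create a 70% drop from an otherwise unimportant activity.

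If it holds across the three mice, the result means that YopH is sufficient, without the other four effectors, to suppress most of the burst. Setting the baseline-subtracted mutant signal to 100, YopH leaves 30 and wild type leaves 10, so YopH reproduces roughly three-quarters of wild-type suppression. The remaining gap plausibly reflects other effectors, such as YopE acting on Rac. Their effects can overlap, so whether YopH is also required is a separate question.

Decision: go ahead with YopH as the focus of the signalling work.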